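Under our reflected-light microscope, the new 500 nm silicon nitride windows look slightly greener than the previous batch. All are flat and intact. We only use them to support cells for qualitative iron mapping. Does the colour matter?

No, the colour shouldn't matter for qualitative iron mapping, so go ahead and use them.

It comes from interference between light reflected at the two faces of the membrane, as in a soap bubble. A thickness difference of just ten or twenty nanometres, or a small change in refractive index, can visibly shift the hue of a 500 nm film, and both are ordinary variations between batches. At the energies used to excite iron, the membrane is almost transparent, so a few percent more or less nitride makes no practical difference to your signal or background. Flat and intact is what counts.

Clean, coat and seed them as usual, and note the lot number with your samples. The cell-free areas of your maps will show you the window's iron background without any extra measurement.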